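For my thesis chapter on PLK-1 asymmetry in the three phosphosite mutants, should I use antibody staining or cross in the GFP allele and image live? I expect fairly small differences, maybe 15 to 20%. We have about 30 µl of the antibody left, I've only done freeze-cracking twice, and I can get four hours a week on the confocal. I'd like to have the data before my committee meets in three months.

I'd cross in the GFP allele and image live. A 15 to 20% difference is easily lost in the variation from freeze-cracking and staining, especially while you're learning, and live imaging lets you compare embryos at exactly the same stage.

Start all three crosses this week and allow three to four weeks to get homozygotes, confirmed by sequencing. Check linkage first, since plk-1 is on chromosome III. If your mutations are close to it or in plk-1 itself, use CRISPR to combine them with the tag instead. Also compare embryonic viability with and without GFP, because a tag can worsen a mild mutant.

While the crosses run, use your confocal slots to settle the settings on the GFP strain. Take a few unsaturated midplane frames at 60x or 63x at one landmark, such as nuclear envelope breakdown, keeping laser power and temperature constant. Measure the anterior to posterior cytoplasmic ratio, excluding centrosomes and nuclei and subtracting background measured in untagged embryos. This pilot also gives you the sample size. If the standard deviation is about 15% of the mean, 20 to 25 embryos per genotype is a reasonable target.

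For every genotype, let zygotes polarize in the mother: stage them in transmitted light straight after mounting, and keep only those already at pronuclear migration or later when the coverslip went on. Earlier compression can make a weakly polarizing mutant variable even when controls are fine. Your alleles may not be sensitive, but it's a cheap precaution.

At three or four embryos an hour, four genotypes will take five to eight weeks, which fits but leaves little slack. Dissect several worms per slide and record only the stage you need. Include controls in every session, and analyze blind as you go. If time gets short, finish the most informative mutant first.

Staining becomes the better choice if the tag makes the mutants sick or the strains aren't ready by week six. As insurance, practice freeze-cracking now with a tubulin antibody. Otherwise, save the PLK-1 antibody to confirm your main result in untagged embryos.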